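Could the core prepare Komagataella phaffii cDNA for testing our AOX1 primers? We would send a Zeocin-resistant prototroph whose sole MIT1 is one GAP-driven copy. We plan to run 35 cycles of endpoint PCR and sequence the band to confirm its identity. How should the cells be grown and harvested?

Your strain makes a normally induced activator from a constitutive promoter, which can leave its targets underexpressed. With a single GAP-driven MIT1, that means less AOX1 transcript, slower growth on methanol and delayed formaldehyde clearance. Anyone measuring normal induction would need to titrate copy number against a native-promoter control.

That shortage misleads only when the answer depends on amount or rate, however. AOX1 is still transcribed, and your band will have the same sequence however much template there is.

Send the strain as it is. We will grow it on glucose, wash it, and induce for two to three hours in 0.1% methanol. You will receive cDNA from DNase-treated RNA, with our routine control lacking reverse transcriptase.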